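Dear student,

One lung organoid method is meant to supply live, single gas-exchanging cells. Its forceful version removes growth signals and adds a kinase inhibitor, producing handsome markers but sometimes sickly organoids that won't come apart intact. The reason is unknown. When live cells are needed, it makes sense to leave the growth signals in.

Chemists meet something comparable when they tag ketones in natural organic matter by converting them to amines. A moderate reagent dose labels best, while a great excess does little better than an underdose, again without explanation. In each field, the most aggressive recipe can return less of what is needed. Now to your plan.

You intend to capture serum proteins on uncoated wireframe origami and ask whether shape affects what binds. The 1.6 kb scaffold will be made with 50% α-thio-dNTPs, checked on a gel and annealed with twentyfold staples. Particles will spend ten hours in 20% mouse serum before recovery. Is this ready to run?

You have fixed one input near its extreme, and your only check comes before the product has to function. Damage from overdriving can pass such a check unseen. The thio share resembles the chemists' dose, and your gel band resembles those handsome markers. You would be collecting proteins on misfolded, degrading DNA, and could wrongly decide that shape is irrelevant. The chemists can gain by reacting longer, but I know of no equivalent rescue here.

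Please change the mixture first. These particles survive best with about 15–20% α-thio-dNTPs, which leaves around half intact at ten hours instead of a quarter. Folding becomes limiting long before PCR, possibly because base pairs weaken. It is impaired at 35% and poor at 50%, and your extra staples are unlikely to help, since they bring no visible improvement at 35%. Use 160 µM normal and 40 µM thio for each nucleotide, image every shape beside its unmodified version, and reduce the share if you see more unfolded scaffold.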